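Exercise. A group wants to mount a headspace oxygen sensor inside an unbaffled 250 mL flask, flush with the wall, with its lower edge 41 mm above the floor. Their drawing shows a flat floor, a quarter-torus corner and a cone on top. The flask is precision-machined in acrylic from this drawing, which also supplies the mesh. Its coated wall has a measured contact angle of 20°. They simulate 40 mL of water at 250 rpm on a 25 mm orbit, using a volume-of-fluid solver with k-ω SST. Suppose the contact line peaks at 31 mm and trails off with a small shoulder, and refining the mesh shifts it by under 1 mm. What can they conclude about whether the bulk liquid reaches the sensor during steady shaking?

The predicted crest is at 31 mm and the sensor begins at 41 mm, leaving 10 mm of clearance. The question is whether the physical flask could depart from the simulated one enough to raise the liquid by about a third.

Shape would be my first suspicion with blown glassware, where a domed floor or a different corner radius redistributes a small fill. Here the flask is machined from the drawing that supplies the mesh, so that mismatch is removed. The sensor is flush and above the predicted crest, so it offers nothing for the flow to strike.

Wetting could matter, since bare acrylic behaves differently from glass, but this wall has a measured angle of 20°. I assume the solver uses that value. Even if it were somewhat off, water's capillary length is only about 2.7 mm, so the meniscus should shift by a few millimeters at most. A thin film left behind the rotating liquid coats wall that the crest has already swept, and should not climb another centimeter.

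Mesh refinement moves the line by under 1 mm, which makes resolution an unlikely explanation for the gap, although it does not validate the turbulence model. The SST closure may misjudge drag and hence the lag and tail of the liquid. The crest height, however, is set mainly by gravity, rotation and volume. Water at 250 rpm on this orbit should circulate in phase with the shaker, so I do not expect an erratic regime. The small shoulder lies below the peak and does not affect clearance, whether it is real or numerical.

They can reasonably conclude that the bulk liquid stays below the sensor during steady shaking at these settings, by roughly a centimeter. I am fairly confident of that, provided the 31 mm is the maximum over settled orbits, which is the one thing I would confirm. It remains a prediction about the bulk liquid and does not cover startup splashes or condensation on the sensor.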